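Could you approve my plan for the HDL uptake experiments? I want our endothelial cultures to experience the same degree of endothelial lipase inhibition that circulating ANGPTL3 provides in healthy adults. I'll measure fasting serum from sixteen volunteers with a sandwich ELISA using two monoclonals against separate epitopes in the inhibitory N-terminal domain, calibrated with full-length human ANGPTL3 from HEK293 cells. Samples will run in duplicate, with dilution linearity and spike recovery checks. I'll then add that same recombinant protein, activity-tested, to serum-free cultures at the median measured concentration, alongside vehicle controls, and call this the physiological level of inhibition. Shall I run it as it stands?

The plan equates two things, a concentration of immunoreactive ANGPTL3 in serum and the same concentration of purified protein in medium. The question is whether they inhibit endothelial lipase equally.

The measurement itself looks sound. Two N-terminal antibodies should detect both the full-length protein and its cleaved inhibitory fragment, without counting the separate C-terminal piece. Dilution linearity and spike recovery address ordinary matrix interference, and sixteen fasting donors are enough for a working median. Activity testing rules out a dead recombinant batch. None of these checks, however, shows that a molecule counted in serum is as potent as a molecule of the calibrator.

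That is where the two differ. Circulating ANGPTL3 is a mixture of intact and cleaved forms, with some complexed to ANGPTL8 and some associated with lipoproteins. ANGPTL8 is probably the smaller concern, since it matters much more for lipoprotein lipase and is low during fasting. Cleavage, oligomeric state and lipoprotein association are harder to dismiss, because they could change how much inhibitory activity accompanies a given mass. The recombinant protein enters serum-free medium without those partners, and may then bind the HDL added for uptake. That HDL could also bring its own ANGPTL3, leaving the vehicle control partly inhibited.

There is therefore a substantial risk that matching concentration will not match inhibition, although the size and direction of the error are uncertain.

The plan should not run under its present label. Describe the dose as matching the median serum concentration, and make two additions. First, measure ANGPTL3 in the HDL preparation. Second, before claiming physiological inhibition, compare endothelial lipase activity in pooled serum after ANGPTL3 depletion and mock depletion, checking that depletion leaves lipoprotein levels comparable. Then choose the recombinant dose that reproduces that fractional inhibition in the HDL-containing culture medium.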